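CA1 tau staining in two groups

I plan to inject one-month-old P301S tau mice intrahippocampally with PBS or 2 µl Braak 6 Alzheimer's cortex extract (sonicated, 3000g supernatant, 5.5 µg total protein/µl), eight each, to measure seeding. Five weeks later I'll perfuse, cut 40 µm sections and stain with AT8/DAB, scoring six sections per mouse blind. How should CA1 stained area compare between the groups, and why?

Your extract supplies both seeds and AT8 antigen, so it is worth asking whether you could simply stain what you injected. Each injection contains 11 µg of total protein, of which only a small fraction is phosphorylated tau. To account for a substantial CA1 signal, that material would have to survive five weeks of dispersal, proteolysis and dephosphorylation and still fill neurons across several sections. The AT8 epitope lies outside the protected filament core and is readily lost. A trace near the track is possible, but widespread staining of cell bodies and dendrites would require host tau.

The extract also contains human proteins and membrane debris that PBS lacks, so it may cause more local inflammation. If you detect AT8 with an anti-mouse secondary, leaked mouse IgG could stain, while residual blood can develop DAB through its peroxidase activity. After five weeks of healing, perfusion and routine peroxide quenching, these signals should be small and concentrated around the track. They also look different from neuronal inclusions, and a section without primary antibody would reveal them.

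As for preparation, losing the seeds during clarification would require most of them to pellet. Sonication breaks fibrils into short, active fragments, and 3000g mainly removes coarse debris, so ample seeding material should remain in the supernatant.

I would expect clearly greater AT8-stained area in CA1 in the extract group, strongest near the injection site. Alzheimer's tau seeds enter neurons and template aggregation of the overexpressed human P301S tau, which accumulates as phosphorylated inclusions. At roughly nine to ten weeks old, the PBS mice should have few spontaneous hippocampal inclusions, although some diffuse staining may occur depending on the line. The fold increase will depend on your extract's potency, but the difference should chiefly represent seeded host pathology.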